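A quick look at viral sequences from a bloodmeal and from the mosquitoes that drank it may suggest a drastic loss of diversity. Yet some of the meal's variants may never have existed. Certain batches accumulate G-to-U errors, probably through oxidation, and these survive ordinary quality filtering.

A list of malaria parasite genes that resist disruption can deceive as well. The technique sometimes fails on dispensable genes, so where few genes are essential, technical failures can fill most of the list. Known dispensable genes reveal how many failures to expect.

Neither count can be interpreted until we know what ordinary material yields.

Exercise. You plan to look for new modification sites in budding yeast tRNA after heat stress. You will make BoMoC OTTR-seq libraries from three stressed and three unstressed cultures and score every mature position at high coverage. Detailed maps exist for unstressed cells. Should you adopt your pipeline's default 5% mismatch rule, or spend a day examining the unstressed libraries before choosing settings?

Solution. Unmodified positions, like dispensable genes, are the majority from which false hits arise. As in the bloodmeal, errors may favour certain bases. In archaeal libraries, apparently unmodified G and C often exceed 5% and pass base-specific significance tests. Yeast may behave similarly, in which case the default would yield fictitious new sites.

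Spend the day. Plot unstressed rates by reference base, setting mapped modifications apart, to see whether G/C background crosses 5%. Begin with the archaeal rule of above 10% for G/C and above 5% for A/U, plus adjusted p < 0.05 against each base's 75th-percentile rate. Recalibrate those cutoffs from your plots, and report significant sites that fall short as moderate-confidence.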